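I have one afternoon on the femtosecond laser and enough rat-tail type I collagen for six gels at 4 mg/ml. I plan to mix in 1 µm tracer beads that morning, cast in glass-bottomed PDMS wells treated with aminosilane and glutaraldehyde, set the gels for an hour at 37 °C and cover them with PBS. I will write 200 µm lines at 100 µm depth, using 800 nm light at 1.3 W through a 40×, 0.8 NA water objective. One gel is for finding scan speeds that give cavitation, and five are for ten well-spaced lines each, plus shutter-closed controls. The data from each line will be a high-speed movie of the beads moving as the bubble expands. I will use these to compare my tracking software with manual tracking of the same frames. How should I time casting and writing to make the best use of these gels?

An hour at 37 °C should set 4 mg/ml collagen well enough to hold 1 µm beads, though the network may keep maturing afterwards. A gel only a few hours old could therefore yield differently around a bubble, and the line might close once the bubble goes. That would matter if I wanted lasting channels or a stiffness measurement. But my movie is over by the end of expansion, and both tracking methods get the same frames, so a line that later collapses has already served its purpose.

The same reasoning covers drift between the first gel and the last. Slightly different bubble sizes just give me a wider range of displacements, and even a bead slipping through the mesh has a position that the software and I should agree on. Drift would only hurt if the chosen scan speeds stopped giving cavitation, which seems unlikely over one afternoon with one mix at a fixed depth.

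Could a young gel lift off the glass? The aminosilane and glutaraldehyde should anchor it, I am writing 100 µm deep, and the shutter-closed movies will show any background wandering. Damage from neighbouring lines is dealt with by the spacing. Bead settling is hardly a concern either, since beads this small, assuming they are polystyrene, sink only a few microns at most before the collagen sets.

That leaves the clock. Fifty lines at two or three minutes each, including focusing and saving, would take roughly two hours, which leaves room for the speed search, controls and gel changes. Staggering the casting would even out an age difference that my comparison doesn't depend on, at the cost of several separate mixes.

I am fairly confident the plan is right as it stands. I'll cast all six together that morning, set them for the hour and cover them with PBS. In the afternoon I'll find the speeds on the first gel, then write the other five in turn.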